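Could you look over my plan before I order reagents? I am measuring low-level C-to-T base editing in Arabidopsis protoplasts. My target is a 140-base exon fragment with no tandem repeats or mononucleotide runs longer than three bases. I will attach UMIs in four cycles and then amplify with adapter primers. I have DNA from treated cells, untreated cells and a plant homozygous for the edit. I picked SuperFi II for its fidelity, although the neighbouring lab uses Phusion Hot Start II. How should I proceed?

Go ahead with SuperFi II. Choosing on fidelity causes trouble when the readout is the length of a short tandem repeat. Strands slip there, and two proofreading enzymes with binding domains can differ about twofold in the resulting stutter. A difference introduced during barcoding persists through consensus, so such assays need candidates measured side by side.

Your fragment has no such repeat, and you are counting a substitution. Fidelity predicts the polymerase errors that matter to you, so the ordinary workflow applies.

1. Prepare your controls. Include untreated DNA, a water blank, and dilutions of the homozygous edited DNA into untreated DNA that span the frequencies you hope to detect.

2. Choose enough input for your detection goal. At an editing frequency of 0.1%, 10,000 recovered molecules contain only about ten edited copies, and some of your input will be lost.

3. Run the four barcoding cycles in the enzyme's own buffer, with annealing conditions suited to your primers. Then perform the adapter PCR, treating samples and controls identically.

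4. Clean up and sequence the libraries. Check the fraction of reads mapping to the exon, since primer dimers and off-target products use up depth.

5. Group the mapped reads by UMI, retain families with three or more reads, and call a consensus for each.

6. Calculate editing as families carrying T at the target position divided by all families covering it.

7. Apply the same calculation to untreated DNA to establish background. This also captures cytosine deamination, which can resemble your edit. Confirm that the dilutions return their expected values.

8. Report each biological replicate with its family count and the background, and claim editing only where it clearly exceeds that background.

You do not need to buy the second enzyme or set stutter thresholds for this experiment.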